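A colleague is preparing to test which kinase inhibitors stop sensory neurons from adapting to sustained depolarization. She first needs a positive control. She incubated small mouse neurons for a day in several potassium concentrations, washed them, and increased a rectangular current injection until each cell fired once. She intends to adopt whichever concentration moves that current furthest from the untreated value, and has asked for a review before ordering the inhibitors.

Each of her values comes from a sudden jump in current, which can trigger a spike before sodium channels inactivate. A neuron with considerably less sodium current may therefore fire at its usual threshold. She could reject a working concentration, or screen inhibitors with a readout that hardly registers the adaptation.

I recommend repeating the selection with two stimuli per cell, both from −60 mV. She should deliver ramps lasting exactly 1 s, with peaks growing by 10 pA until spiking is reliable or 1 nA is reached. She should then find rheobase with 1 s rectangles and count spikes at each whole multiple up to fourfold.

The positive control should be chosen for higher ramp rheobase and a smaller share of ramp responders. Neurons that answer rectangles but no ramp may be the most strongly adapted, so they belong in the analysis, censored at 1 nA.

The channel explanation is inferred, and rectangular thresholds do sometimes shift. Recording both will show her which readout can support the screen.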